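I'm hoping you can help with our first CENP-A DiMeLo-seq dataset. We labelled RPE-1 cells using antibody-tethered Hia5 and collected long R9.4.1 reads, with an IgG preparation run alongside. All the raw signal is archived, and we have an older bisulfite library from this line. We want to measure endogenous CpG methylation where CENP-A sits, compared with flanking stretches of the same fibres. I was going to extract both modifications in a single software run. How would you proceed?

I would split that run in two. The usual single-pass option, Megalodon's all-context model, reads CpGs well until 6mA appears nearby, and then much of its accuracy goes. You would be comparing poorly measured CENP-A stretches with well-measured flanks, and could not tell how much of a difference was real. Nanopolish and nanoHiMe, both hidden Markov model callers, remain dependable in both places. Explicit handling of 6mA makes almost no difference to their CpG results.

1. Generate standard high-accuracy Guppy basecalls, and align them with minimap2 to a reference with assembled centromeres.
2. Obtain CpG log-likelihood ratios by running `nanopolish index` and afterwards `nanopolish call-methylation`.
3. Classify scores of 1.5 upward as methylated and −1.5 downward as unmethylated. Drop the middle band before calculating fractions. Very close CpGs will be reported together.
4. Locate CENP-A labelling with nanoHiMe, using windows near 50 bp. Going shorter makes the calls worse, and it cannot pinpoint single adenines.
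5. Sweep the window threshold, with a log-likelihood ratio of 32 as your conservative starting value. Look for a setting where the positive fraction within peaks is well above IgG without sacrificing too much signal.
6. Pair the outputs by read identifier and position, then compare labelled stretches with their flanks.
7. Check correlation and mean signed difference against bisulfite, separately for labelled and unlabelled regions. Errors could run in either direction.

Short bisulfite reads map poorly in centromeres, and the evidence behind my recommendation is limited to developer testing against one Megalodon model. For a firmer check, or to try another caller, prepare amplified DNA four ways: untreated, with M.SssI, with Hia5, and with both. Sequence each and see whether methylated and unmethylated CpGs remain equally distinguishable once 6mA is present.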